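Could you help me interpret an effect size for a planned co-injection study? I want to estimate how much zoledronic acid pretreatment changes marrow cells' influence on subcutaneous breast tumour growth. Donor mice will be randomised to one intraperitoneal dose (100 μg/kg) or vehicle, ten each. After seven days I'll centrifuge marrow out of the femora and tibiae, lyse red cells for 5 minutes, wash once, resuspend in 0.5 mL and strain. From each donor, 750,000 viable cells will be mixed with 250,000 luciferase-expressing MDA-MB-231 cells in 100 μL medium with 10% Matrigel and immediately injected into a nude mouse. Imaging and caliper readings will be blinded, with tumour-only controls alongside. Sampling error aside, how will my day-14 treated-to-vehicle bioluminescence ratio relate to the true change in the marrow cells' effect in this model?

Your ratio should be a fair estimate of the true change in this model. A value of 0.6, for example, would mean about 40% less viable tumour burden with pretreated marrow than with vehicle marrow.

Drug carried over with the marrow could exaggerate suppression if enough reached the cancer cells, but the amounts are far too small. A 20 g mouse receives 2 μg, and by day seven essentially all of it is excreted or bound to bone. As a rough estimate, the harvested bones might hold 200 ng. If 1% came out with the marrow, the wash removed none, and you injected a fortieth of the harvest, the inoculum would contain about 2 nM. Direct inhibition of MDA-MB-231 generally takes micromolar concentrations, around a thousand times higher or more.

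Both arms share the same processing, viable cell numbers and Matrigel, so the difference reflects what pretreatment did to the marrow population. The tumour-only baseline cancels from the ratio, and separately tells you whether a reduction represents lost support or active suppression.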